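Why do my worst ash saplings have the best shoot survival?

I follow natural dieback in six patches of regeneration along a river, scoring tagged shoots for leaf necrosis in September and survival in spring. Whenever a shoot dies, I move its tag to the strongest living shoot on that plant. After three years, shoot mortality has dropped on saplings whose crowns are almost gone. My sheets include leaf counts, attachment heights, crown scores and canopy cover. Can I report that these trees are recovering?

Not yet, because your replacement rule has probably changed what you measure. On an ash with little crown left, the strongest shoot is often a collar sprout. Very vigorous sprouts can keep greener leaves and survive winter much better than branch shoots, even on a highly susceptible plant.

The arithmetic is overall mortality = (1 − f) × branch mortality + f × sprout mortality, where f is the share of tags on sprouts. Move a third of your tags onto shoots that rarely die, and mortality falls by about a third without any recovery.

Start with your existing sheets. Within each patch and year, graph both outcomes against leaf number and origin, using attachment height to identify collar growth. Try more than 20 leaves as the definition of very vigorous, adjusting it if the graphs disagree. Give that group its own analysis or, if it is tiny, drop it and say so. Does the decline persist in ordinary shoots?

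Then repair the field routine. Use the terminal shoots of two accessible branches per plant, noting origin and crown dieback. Count all leaves, necrotic leaves and scars in September. In spring, treat death from girdling below the year's growth as missing, since that infection may have entered elsewhere. Move tags only to ordinary branch shoots, and replace dead saplings with symptomatic neighbours.

Next, run two linked binomial regressions on ordinary shoots, using logit links and random effects for tree and patch-by-year. Predict necrosis from crown status and cover. Predict death from crown status, cover, necrosis probability and defoliation. Damaged trees should show much the same necrosis as healthy-looking ones but around four times the odds of ordinary shoot death.

Finally, rerun with the vigorous group restored as a sensitivity check. Zero deaths among n sprouts still allows mortality up to about 3/n at 95% confidence, or more if they share trees.

Your own graphs matter because support for this pattern is limited. It may not hold for weak sprouts, and it does not demonstrate durable resistance.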